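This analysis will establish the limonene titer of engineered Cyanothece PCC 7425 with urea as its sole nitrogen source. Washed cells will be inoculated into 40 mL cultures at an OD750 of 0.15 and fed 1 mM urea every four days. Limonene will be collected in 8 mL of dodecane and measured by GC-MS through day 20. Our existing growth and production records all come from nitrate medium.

The primary urea cultures will receive dodecane 72 hours after inoculation. Our nitrate records cannot justify adding it sooner, since this strain tolerates the solvent on nitrate but is inhibited when dilute on urea. That setback costs more limonene than the first days of trapping save. Because the best timing is poorly established, we will run delayed, immediate and no addition in triplicate, alongside equal-nitrogen nitrate controls. Growth divided by that of the matching solvent-free control will measure inhibition. Total limonene recovered per culture volume, including withdrawn samples, will decide the schedule.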